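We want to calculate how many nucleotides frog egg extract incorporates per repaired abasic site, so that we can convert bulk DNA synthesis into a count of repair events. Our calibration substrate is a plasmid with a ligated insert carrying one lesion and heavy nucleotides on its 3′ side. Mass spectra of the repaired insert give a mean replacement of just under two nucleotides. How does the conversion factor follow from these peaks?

Calibrate on both gyrase-supercoiled and mock-treated plasmid before adopting any factor. The reason follows from how the peaks arise.

Each repaired molecule loses heavy label according to its patch length n. With peak heights h(n), the fraction at that length is f(n) = h(n)/Σh. Mean length is L = Σn·f(n), and repair events equal nucleotides incorporated divided by L.

However, f(n) depends on the substrate. Ligation produces relaxed circles, on which egg extract rarely exceeds 2 nt. Negative supercoiling can make longer patches the majority. Applying the relaxed L to supercoiled DNA could therefore overcount events twofold or more.

Treat half the ligated stock with gyrase and ATP for about three hours at 37°C, and mock-treat the remainder. Phenol-extract, precipitate, check on a chloroquine gel, and repair both to completion.

L also includes upstream replacement, so measure that with a separate 5′-labeled substrate. Complete label loss makes L a lower bound. Vary downstream GC content and extract concentration too. Which topology better represents chromatin is unknown, so for chromatin report both estimates as provisional.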